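Anyone studying stalled ribosomes would assume that stripping lysines from GFP merely lets the stalled protein escape disposal, so that its aggregates can be seen. But I read that lysine-free GFP accumulates poorly, possibly through misfolding, and plain extracts show no aggregates. An edit aimed at one property can cost another that the measurement needs.

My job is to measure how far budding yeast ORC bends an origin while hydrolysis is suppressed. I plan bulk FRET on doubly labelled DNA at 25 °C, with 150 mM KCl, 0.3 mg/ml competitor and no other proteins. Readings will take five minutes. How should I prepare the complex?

I would instinctively take the arginine-finger mutant Orc4-R267A, which is my version of lysine-free GFP. I need it to stay on DNA, just as that reporter needs to stay abundant, although the mechanisms needn't match. Unbound DNA would dilute my signal, and I might decide that hydrolysis drives bending.

The mutant's weakness is documented. Mild footprinting makes it look normal, but gel shifts in my buffer put its binding at about 0.15 of wild type with ATP, because the roughly sevenfold stimulation by ATP is missing. I should expect trouble in a cuvette too.

The GFP problem calls for another carrier, whereas I can keep the native protein. I'll use wild-type ORC with ATPγS, which supports about as much binding as ATP. I'll run an ATP sample alongside, and confirm similar occupancy by gel shift before reading any FRET difference as bending.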